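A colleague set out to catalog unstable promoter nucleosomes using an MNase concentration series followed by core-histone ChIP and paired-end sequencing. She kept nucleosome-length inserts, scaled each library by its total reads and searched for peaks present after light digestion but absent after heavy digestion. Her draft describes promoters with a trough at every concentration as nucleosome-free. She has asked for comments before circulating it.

Most people would begin as she did, by looking for a full-sized peak that disappears. However, a fragile particle is cleaved internally by the weakest treatment, so that peak may never appear. Relaxing the length filter will not rescue the draft, because short pieces can be just a few percent of the library.

I recommend returning to the unfiltered alignments. For each concentration, she should express inserts shorter than 140 bp per million such inserts, and treat 140–200 bp inserts the same way. The weakest digest's short inserts become her main profile. Peaks there count as candidates if they contain at least five fragments and either miss all ordinary nucleosomes or exceed that digest's normalized mononucleosomal signal at least fourfold.

Her idea of testing disappearance then applies. She should regress log2 short signal, with a pseudocount, on log2 concentration, remove the GC trend and take the strongly negative tail. A convincing figure would show a short-insert peak filling the trough and fading as enzyme increases. Promoters without one should be labeled “none detected,” since calls depend heavily on depth.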